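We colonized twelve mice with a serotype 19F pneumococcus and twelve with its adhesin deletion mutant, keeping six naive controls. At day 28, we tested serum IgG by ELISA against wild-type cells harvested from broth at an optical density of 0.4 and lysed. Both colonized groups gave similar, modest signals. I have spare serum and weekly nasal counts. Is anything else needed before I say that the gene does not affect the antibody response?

Yes, you should retest those sera on biofilm and broth lysates side by side. Your mice responded to bacteria living in aggregates and biofilms, which express a different mix of proteins from broth cells. If the deletion reduces antibodies to biofilm antigens, your present plates could miss the loss entirely.

1. Verify that the wild type makes a good biofilm, as the extra signal depends on this. Wash and dry 24-hour cultures, stain with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. Include a strong former if yours is weak.
2. Dilute the wild type 1:100 in Todd-Hewitt broth with 0.5% yeast extract. Leave it undisturbed in a 100 mm polystyrene dish for 24 hours at 37°C in 5% CO₂.
3. Remove the medium, rinse gently twice with PBS, scrape into 1 mL PBS, and pellet. Also harvest wild-type broth cells at an optical density of 0.3–0.5.
4. Incubate both pellets at 37°C until clear in the same Tris-buffered saline containing 1% Triton X-100, supplemented with deoxycholate and SDS.
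5. Match protein by BCA and verify it on a stained gel. Coat at 2 µg/mL in PBS overnight at 4°C, with detergent low and equal.
6. Run all thirty sera on both wild-type coatings, titrating around 1:1,000 for an unsaturated dilution. Naive sera should remain low on each. An unencapsulated derivative will help you assess capsule's contribution.
7. Report both readings and each mouse's ratio, (biofilm signal − its background)/(broth signal − its background). Distrust ratios when the broth signal is barely above background.

A deficit confined to biofilm lysate would mean that your first assay concealed a difference. Check your nasal counts to see whether lower carriage could explain it. The groups may also match on both coatings, since even a biofilm defect does not always reduce the response. The supporting evidence covers few strains, so let your own paired measurements decide.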